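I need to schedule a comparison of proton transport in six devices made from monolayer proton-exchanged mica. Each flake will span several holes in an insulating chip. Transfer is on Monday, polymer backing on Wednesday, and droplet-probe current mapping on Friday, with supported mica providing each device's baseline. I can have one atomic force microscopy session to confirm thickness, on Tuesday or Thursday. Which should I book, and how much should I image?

For thickness alone, either day would do. But the baselines come from sheet that is continuous with the working areas, and the sample gets processed midweek. A reference is only inactive while nothing joins it to an active region. A step that buckles a thin layer can create such joins, and an earlier inspection will miss them.

For us that step is Wednesday's coating. In monolayer hBN, coating raises wrinkles, and those reaching a backed hole can carry protons over solid substrate, probably through enclosed water. This is sparsely documented even there, so for mica I have only grounds to check. If it happens, the more wrinkled devices would get higher baselines and lower corrected currents, and I might blame the variation on the mica. Tuesday's images couldn't sort that out.

I'll book Thursday, because I need to know which wrinkles lead to holes in the finished devices before treating any supported mica as blank. I'll allow time for height and adhesion maps of all six, covering each intended scan and the holes around it, with enough resolution for ridges tens of nanometres wide. On those maps I'll mark flat baseline patches clear of wrinkles and rims. After Friday's run, an overlay should show whether any supported current follows a ridge to a hole. I'll analyse that separately as likely transport, and pursue unconnected spots as possible damage.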